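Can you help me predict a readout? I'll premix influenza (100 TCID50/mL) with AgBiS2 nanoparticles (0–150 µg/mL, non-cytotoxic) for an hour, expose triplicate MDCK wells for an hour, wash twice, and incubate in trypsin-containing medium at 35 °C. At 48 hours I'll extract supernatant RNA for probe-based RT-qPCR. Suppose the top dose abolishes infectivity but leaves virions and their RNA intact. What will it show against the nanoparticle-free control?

You would expect far less viral RNA at the top dose, because only the control virus can multiply.

The complication is that RT-qPCR also detects RNA in inactivated virions, so leftover inoculum could mask the effect if it approached the amount produced in control wells. Here it will not come close. At roughly 100 to 1,000 genome copies per infectious unit, your inoculum contains about 10⁴ to 10⁵ copies/mL, and removing it and washing twice leaves only a small fraction. Meanwhile, 48 hours in MDCK cells with trypsin allows several rounds of replication, typically giving roughly 10⁸ copies/mL or more. Even if every input virion stayed behind, the control would exceed it by about a thousandfold or more.

The obvious reading holds. The control should give a strong, early signal, while the top dose should be undetectable or near the detection limit. That is a reduction of several logs, or at least ten cycles or so, and it reflects the loss of infectivity.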